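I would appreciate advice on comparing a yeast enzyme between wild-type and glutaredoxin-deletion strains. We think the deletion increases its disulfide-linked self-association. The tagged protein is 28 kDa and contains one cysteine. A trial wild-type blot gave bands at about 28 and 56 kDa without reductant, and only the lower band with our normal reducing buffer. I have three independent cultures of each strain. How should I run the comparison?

Most people would begin with non-reduced and fully reduced lanes, and that is the right choice here. The pairing can mislead when a cysteine-rich protein is entirely oligomeric in every sample, so that extra bonds stay invisible until graded reduction loosens the subunits. Your enzyme has one cysteine and can form at most one disulfide. Each additional bond between subunits therefore moves signal from your visible monomer band into the dimer.

Lyse all six cultures without reductant, including N-ethylmaleimide to prevent oxidation during extraction. Prepare equal amounts in SDS buffer with and without your normal reductant, and heat them identically. Run the strains alongside one another, keeping reduced samples well away from the others.

Using an exposure in the linear range, calculate dimer/(monomer + dimer) for each non-reduced lane and compare the strains, with cultures as replicates. Use the reduced lanes to confirm that the upper band disappears and, with a loading control, to assess expression. A reproducibly higher dimer fraction in the deletion strain would support your idea.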